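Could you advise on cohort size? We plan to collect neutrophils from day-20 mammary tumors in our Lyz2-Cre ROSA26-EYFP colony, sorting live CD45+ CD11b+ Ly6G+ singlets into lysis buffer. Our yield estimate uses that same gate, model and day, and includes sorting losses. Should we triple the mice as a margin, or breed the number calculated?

Losing fragile cells in the sorter is the standard concern, but your estimate already covers it.

The strain made me pause, because whenever collection depends on a genetic label, cells that escape labeling are lost. Lyz2-Cre can mark just a fifth of neutrophils inside mammary tumors, far fewer than in healthy blood, even when homozygous. That gap is unexplained and not seen everywhere, so people sorting on EYFP should measure it in their own tumors.

For it to cost you cells, though, EYFP would have to be in your gate. Yours uses antibodies, which collect a neutrophil whether or not it glows, and your estimate rests on the same definition. Breed the number you calculated, and sort as planned.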